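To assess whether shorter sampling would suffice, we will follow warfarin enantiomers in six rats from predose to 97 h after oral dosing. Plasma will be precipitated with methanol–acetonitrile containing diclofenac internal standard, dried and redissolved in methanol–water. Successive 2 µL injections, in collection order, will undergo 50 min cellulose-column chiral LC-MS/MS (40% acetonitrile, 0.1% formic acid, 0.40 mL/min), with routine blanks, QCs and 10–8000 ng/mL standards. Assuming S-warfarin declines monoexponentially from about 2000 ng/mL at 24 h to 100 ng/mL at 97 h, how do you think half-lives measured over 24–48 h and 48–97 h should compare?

Your assumed decline is twentyfold in 73 h, which gives a rate constant of 0.041 per hour and about 750 ng/mL at 48 h. For the two windows to disagree, something must distort high and low concentrations by different proportions.

Precipitation releases warfarin from albumin, and some stays with the pellet or on the tube after drying. Those losses should be roughly proportional, so they leave the logarithmic slope unchanged. Warfarin should neither evaporate nor racemise in this workup, and the column separates S from R. Even your last sample is ten times the lowest standard.

Some warfarin could remain in the injector or column and appear in the next run, flattening the tail. In collection order, however, each sample on the decline follows one only a few times stronger. With a threefold step and a rough carryover of 0.1%, the error is 0.3%. Inflating that reading by 10% would take over 3% carryover, which your blanks would expose. Even an 8000 ng/mL standard would add only about 8 ng/mL at 0.1%, and your sequence ordinarily keeps it away from the late samples.

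The two half-lives should therefore agree at about 17 h, within experimental scatter. The 24–48 h estimate will be somewhat less precise because it spans about 1.4 half-lives, against 2.9 for 48–97 h. Given the monoexponential decline you assume, sampling to 48 h would suffice for the S-warfarin half-life.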